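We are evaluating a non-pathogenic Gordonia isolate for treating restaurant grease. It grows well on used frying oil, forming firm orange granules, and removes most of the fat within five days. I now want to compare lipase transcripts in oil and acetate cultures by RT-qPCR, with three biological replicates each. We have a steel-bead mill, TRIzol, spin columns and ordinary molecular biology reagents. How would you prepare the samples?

I would build the extraction around a large dose of lysozyme and your silica spin columns. Gordonia's mycolic acid coat makes the mill tempting, but steel beads seldom deliver intact RNA.

Collect about 10 mg of wet biomass per culture. Wash those dense granules with 500 µL of 0.1% Tween 80, followed by 500 µL of 0.5% NaCl, and remove all the liquid.

Next comes the decisive step. Give each pellet 100 µL of 40 mg/mL lysozyme for one hour at 37 °C, with no SDS or other detergent in the digest. Then add the kit's lysis buffer and purify as directed. Leave the TRIzol aside, because it performs poorly even after lysozyme. Finish with DNase, a gel to check both ribosomal bands, and controls without reverse transcriptase.

Experience across strains and kits is limited, so rehearse on both substrates. If about nine in ten preparations are usable, grow four cultures per condition. If it is nearer eight in ten, grow five. Should the lipase response be slight, check it against material stabilized at harvest, as the warm hour might alter it.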